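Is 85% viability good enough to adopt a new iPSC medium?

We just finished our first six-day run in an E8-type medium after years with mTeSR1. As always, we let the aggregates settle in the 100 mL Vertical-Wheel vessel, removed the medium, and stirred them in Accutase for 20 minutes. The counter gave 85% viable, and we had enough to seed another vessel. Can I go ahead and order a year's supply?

Hold the order until you know what fraction of the cells you recovered. Cells that lyse or get caught in released DNA go uncounted, so 85% viability is compatible with losing half the culture or more.

On your next run, pull 3 mL while all the aggregates are suspended and note the volume left. Pellet the sample, add 1 mL Accutase, and hold it at 37°C for 20 minutes. Flick every five minutes, saving trituration for the end. Average three counts and divide by three to undo the concentration. Then harvest normally and calculate:

Recovery (%) = 100 × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × culture volume).

Replicate mTeSR1 harvests give you the pass mark. If you fall well short, cutting the digestion may not help, since your tube had just as long in enzyme. The likelier cause is that cells grown in this medium tolerate stirring less well. That remains a hypothesis, which you can probe with a lower harvest speed. Buy once recovery, expansion, and morphology stay steady over at least three vessel-to-vessel passages.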